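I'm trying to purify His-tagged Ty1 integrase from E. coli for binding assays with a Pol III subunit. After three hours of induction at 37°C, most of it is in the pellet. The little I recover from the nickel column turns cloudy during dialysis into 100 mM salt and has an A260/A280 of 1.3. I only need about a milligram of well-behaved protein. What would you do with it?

I'd start a fresh prep with cold induction and keep the salt high throughout. Expression at 37°C favors inclusion bodies, and integrases often precipitate in low salt. Your ratio of 1.3 also indicates substantial nucleic acid, since clean protein reads about 0.6.

Grow 2 to 4 liters, ideally in a Rosetta strain, to an OD600 of 0.6, cool, and induce with 0.1 to 0.2 mM IPTG overnight at 16 to 18°C. Add 50 µM zinc to the medium for the zinc-binding domain. Lyse in 50 mM HEPES pH 7.5, 1 M NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP with protease inhibitors. Wash the nickel column extensively in this, then elute with 300 mM imidazole in 500 mM salt.

If the ratio remains above 0.7, dilute to about 250 mM salt just before loading onto heparin and elute with a salt gradient. Finish with gel filtration in 500 mM salt, glycerol and TCEP, discard the void peak, and freeze aliquots at around 1 mg/mL.

For binding, dilute straight into the partner protein at 150 to 250 mM final salt. Spin first and include a beads-only control and a nuclease-treated sample, because aggregates and nucleic acid can both mimic binding. If solubility remains poor, switch to an N-terminal MBP fusion and leave it on, which keeps the Pol III-targeting C terminus free.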